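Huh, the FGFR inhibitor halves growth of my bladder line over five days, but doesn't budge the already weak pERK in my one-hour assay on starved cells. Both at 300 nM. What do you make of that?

My guess is that starvation has removed the FGFR signaling you're trying to inhibit. Switching to starvation medium removes ligand from serum and any the cells have built up, and a night in low serum can also lower their own FGF2 production. Your weak residual pERK may then be an FGFR-independent floor. The two results needn't conflict.

I'd consider these explanations, in order:

1. The pathway is idle in starved cells. Repeat the assay in your growth medium, adding drug directly without a medium change. Also pretreat starved cells for an hour, then give them 20 ng/mL FGF1 with 10 µg/mL heparin for ten minutes. Blocking that rise shows that the drug hits FGFR, while a drop in growth medium shows that FGFR is active where you see the phenotype. You need both, because starved cells can respond well to added FGF even when their own supply has run down.

2. ERK is the wrong readout, or one hour is the wrong time. EGFR can sustain or restore ERK activity in bladder lines while FGFR is inhibited. Blot for pFRS2 Y436, which sits closer to the receptor, along with pAKT, and sample at 15 minutes, one hour and 24 hours. If pFRS2 falls but pERK holds, try adding an EGFR inhibitor.

3. The growth effect is off target. For potent inhibitors such as erdafitinib or infigratinib, strongly dependent lines usually respond in the low to tens of nanomolar range, so halving growth at 300 nM is modest. Run a curve from 1 nM to 3 µM. An early plateau at 50% suggests partial dependence, whereas an effect that only begins in the hundreds is suspicious.

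I'd start with one six-lane blot of starved, FGF1-stimulated and normally growing cells, each with vehicle or drug, probed for pFRS2, pERK and total ERK. Some lines keep making their FGFs without serum, so check yours by probing for FGF2 too. If it falls along with pFRS2 on starvation, suspect an interrupted autocrine loop and keep the assay in growth medium. Add RT112 cells if you can get them, as their FGFR3 fusion makes them a good positive control.

If it's still ambiguous, try a chemically unrelated FGFR inhibitor or knock down the receptor your line expresses. Getting the same growth effect would be better evidence of dependence than any pERK change.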